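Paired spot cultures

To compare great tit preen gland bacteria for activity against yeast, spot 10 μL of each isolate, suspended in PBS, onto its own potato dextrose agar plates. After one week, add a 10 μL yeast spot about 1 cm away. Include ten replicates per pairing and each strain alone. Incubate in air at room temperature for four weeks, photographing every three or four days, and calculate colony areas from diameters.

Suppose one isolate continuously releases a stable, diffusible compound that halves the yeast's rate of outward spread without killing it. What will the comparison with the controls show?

I first want to know whether the compound reaches the yeast in time. A small molecule diffuses through agar at roughly 5 × 10⁻⁶ cm² per second, which carries it a centimetre in about a day and a few centimetres in a week. With the bacterium's head start, continuous release and no decay, the yeast should be exposed from the outset, and the effect shouldn't fade.

Next I wonder whether four weeks is too short, since the colonies may still be expanding at the end. But I don't need their final sizes, because a difference in rate shows up while they are growing. I only need enough spread to stand out from the starting spot. A 10 μL drop has a radius of roughly 3 mm. If the control advances at an illustrative 0.2 mm per day, it reaches about 8.6 mm in four weeks, against 5.8 mm for the inhibited yeast. That is a diameter difference of more than 5 mm, easily seen in photographs. Spread would have to be several times slower to hide it, and even if the controls slow late as nutrients run down, the earlier photographs will have captured the gap.

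Could the neighbouring colony interfere simply by taking up space or food? It might flatten the facing edge late on, but a small bacterial colony on a rich plate is unlikely to rival a halving of spread, and a diameter measured parallel to that edge avoids most of the distortion.

I therefore expect the paired yeast colonies to keep growing but become clearly smaller than the yeast-only controls, with the gap widening during expansion. Their radius will increase at about half the control rate. The area ratio will start near one and fall, to roughly 0.45 at four weeks in my example, with the exact value depending on starting size and distance spread.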